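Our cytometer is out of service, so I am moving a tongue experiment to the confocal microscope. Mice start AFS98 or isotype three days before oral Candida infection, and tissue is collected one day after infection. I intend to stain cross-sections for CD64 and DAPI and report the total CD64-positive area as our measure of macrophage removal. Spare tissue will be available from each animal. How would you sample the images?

Sample the epithelium separately and change the stain. Expect this treatment to remove most Langerin⁺ dendritic cells while leaving Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells at roughly control numbers. Because tongue Langerin⁺ cells are CD64-high, a smaller CD64 area could reflect dendritic cell loss, and abundant remaining signal could accompany successful treatment.

Prepare epithelial sheets from the spare tissue and stain for Langerin and MHCII. Count positive cell bodies per square millimeter in systematically spaced fields from matched regions, blind to treatment. Their loss is your evidence that the antibody acted.

In sections, stain for Langerin, CD11c and MHCII, and count the Langerin⁻ double-positive cells separately. Add Ly6C and CCR2 if channels allow, since arriving monocytes could hide resident losses.

Average within each mouse and compare with infected isotype controls, because infection alone reduces Langerin⁺ numbers. Uninfected mice with and without antibody will show resident depletion directly.

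This pattern has little replication and does not cover macrophages lacking CD11c or MHCII, so claim depletion only for populations you count.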